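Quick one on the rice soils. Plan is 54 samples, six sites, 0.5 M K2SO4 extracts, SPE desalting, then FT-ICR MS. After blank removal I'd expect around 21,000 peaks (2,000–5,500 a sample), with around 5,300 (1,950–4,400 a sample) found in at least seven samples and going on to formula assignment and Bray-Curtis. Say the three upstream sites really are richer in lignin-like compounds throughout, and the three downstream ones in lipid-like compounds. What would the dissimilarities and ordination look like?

You should get two groups, with Bray-Curtis dissimilarities larger between upstream and downstream soils than within either set.

Dropping about three quarters of the distinct peaks did make me wonder whether the filter could reshape that picture. It would have to remove much of each sample's signal, or the compounds that distinguish the groups. Going by the ends of your ranges, though, a sample keeps roughly 80–98% of its peaks. The discarded list is long because each entry turns up in so few samples, and such peaks are usually faint too. Compounds enriched throughout three sites should appear in something like 27 samples, comfortably above your cutoff of seven. Removing the sporadic peaks will mainly lower the dissimilarities a little.

The separation therefore stands. Expect upstream and downstream soils to fall apart along the first axis, provided this is the main source of variation, with sites forming smaller, possibly overlapping clusters on each side. Lignin-like formulas will point towards the upstream group and lipid-like formulas towards the downstream one.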